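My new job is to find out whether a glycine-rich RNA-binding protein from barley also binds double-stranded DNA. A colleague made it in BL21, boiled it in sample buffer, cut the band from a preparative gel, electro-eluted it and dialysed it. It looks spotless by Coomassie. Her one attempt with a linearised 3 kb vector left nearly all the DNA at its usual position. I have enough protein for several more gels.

Above all, I must test RNase-digested protein beside a mock-digested aliquot of equal age. Bacterial RNA can ride through that entire purification and block DNA binding, so simply repeating her gel could repeat a false negative.

For every 500 ng, I'll try 0.5 units of RNase A plus 20 of T1 for half an hour at 37°C, then reduce to the smallest effective dose. Did it work? I want protein still in solution after spinning, no RNA by ethidium, and A260/280 around 0.5–0.7 with the digestion products removed. A pellet or stubborn RNA sends me to anion exchange, or to on-column urea at 4–8 M and refolding, with no guarantee of better binding.

Each series gets 0.1–0.8 µg protein against 12 ng vector for 30 minutes at 37°C. My controls are vector alone, vector with each matching RNase dose (RNase A binds DNA too), and both protein aliquots alone, to expose bacterial DNA.

If free vector fades with dose and no control reproduces the new band, I'll call it binding in vitro.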